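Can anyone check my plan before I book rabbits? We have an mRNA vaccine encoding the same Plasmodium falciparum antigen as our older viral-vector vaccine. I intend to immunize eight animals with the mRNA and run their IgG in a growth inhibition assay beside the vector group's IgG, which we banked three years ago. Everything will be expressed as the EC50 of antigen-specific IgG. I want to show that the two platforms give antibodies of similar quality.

Book a new vector group too. Your plan controls for the assay changing, but the same vaccine can yield EC50s two- to threefold apart in different rabbit cohorts, even after correction to specific IgG. An inferior mRNA vaccine could look equivalent, or an equal one inferior. That figure rests on little data, and nobody has shown that matching breed and schedule prevents it.

Randomize one batch to mRNA, the original vector regimen and negative controls. Immunize them in one facility over the same period, keeping the time from last dose to bleed equal. Quantify all samples against the same tag-free antigen, spread groups evenly over plates, and obtain one EC50 per rabbit.

Report the geometric mean ratio between the two new vaccine groups. To claim similarity, its confidence interval must fit inside a prespecified margin, as a nonsignificant test is insufficient.

Include the banked samples individually, without merging them into the vector group. Comparing them with their old readings checks for drift or freezer damage. If that passes, comparing them with the new vector animals shows whether cohort or lot matters in your hands.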